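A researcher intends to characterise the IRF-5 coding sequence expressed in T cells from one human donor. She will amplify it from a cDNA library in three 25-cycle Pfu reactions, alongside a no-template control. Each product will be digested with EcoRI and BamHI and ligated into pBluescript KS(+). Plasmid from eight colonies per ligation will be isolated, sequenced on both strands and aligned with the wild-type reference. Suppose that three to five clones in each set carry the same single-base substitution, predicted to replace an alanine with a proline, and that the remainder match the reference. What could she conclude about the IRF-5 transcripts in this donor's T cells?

My first question is whether copying errors could give this pattern. Pfu proofreads, and at roughly one error per million bases per duplication, I would expect only a few per cent of clones of a 1.5 kb sequence to carry any PCR error. Those errors would be scattered. Here the same change appears in 9 to 15 of 24 clones, so it would have to arise at the same base, at the very start of three separate reactions. That is implausible, as is repeated mutation during cloning, and reading both strands deals with miscalled bases.

The three reactions do share one library, so I should consider an error made during reverse transcription. Such an error affects a single cDNA molecule. To supply about half the clones, that molecule's descendants would have to make up about half the library's amplifiable IRF-5, which would require a bottleneck down to very few founders or a severe amplification bias. The replicate PCRs don't strictly exclude that, but nothing suggests such a poor library, and two alleles explain the proportions much more simply.

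I also wonder about RNA editing. Alanine codons begin GC and proline codons begin CC, so the change must be G to C. The usual editing reactions appear as A to G or C to T, making editing a poor explanation.

Assuming the no-template control is clean, I think she can reasonably conclude that this donor's T cells express both reference IRF-5 transcripts and a variant encoding the alanine-to-proline change, in broadly similar amounts. Heterozygosity with both alleles expressed is the likeliest basis, although 24 clones give only a rough ratio. Sequencing genomic DNA from the T cells and another tissue would confirm the variant and distinguish an inherited allele from a somatic change. Its effect on protein function remains a separate question.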